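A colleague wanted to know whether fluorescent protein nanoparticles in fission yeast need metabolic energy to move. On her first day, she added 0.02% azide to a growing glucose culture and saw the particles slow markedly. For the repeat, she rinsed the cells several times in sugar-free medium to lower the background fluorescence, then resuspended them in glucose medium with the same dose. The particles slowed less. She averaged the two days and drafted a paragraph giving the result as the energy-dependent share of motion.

The two days should be reported separately, because the rinse may have changed the treatment. In budding yeast, expect azide given after a sugar-free wash to cause only about half the slowing of direct addition. Direct addition acidifies the cytosol more, which is a plausible but unproven explanation. Why washing protects cells is unknown, and neither the size nor the direction should be assumed for nanoparticles in fission yeast. She can check as follows.

1. Divide one log-phase culture and run both deliveries together. This matters most, since day and handling are currently inseparable. Add 0.02% azide directly to one portion. Wash the other about five times in sugar-free medium, spinning for one to two minutes, and resuspend it in 2% glucose medium with 0.02% azide. Measure both after 30 minutes.
2. Prepare untreated, starved and washed-then-refed controls, keeping medium pH equal throughout.
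3. Measure ATP by luciferase assay, cytosolic pH with calibrated pHluorin, and cell volume. These readouts tell her whether the treatments are equivalent, which the dose cannot.
4. Acquire movies with identical settings. Frames every 0.5 seconds for a minute suit slow particles, but fast nanoparticles need a shorter interval. Fit the ensemble mean square displacement over the first ten lags to obtain the slope K, and give 1 − K(treated)/K(untreated) for each route.
5. Titrate potassium sorbate to each measured cytosolic pH. The budding yeast starting points, in pH 5.0 medium, are 2 mM for about 6.4 and 8 mM for about 5.9. She must recalibrate them for her species.
6. Test shrinkage separately, starting with 0.4–0.8 M NaCl and confirming that ATP and pH stay steady.

If a matched control reproduces the slowing, she does not need ATP loss to explain it. Her paragraph should describe slowing under each named protocol and drop the energy-dependent share. Later experiments should keep to one delivery.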